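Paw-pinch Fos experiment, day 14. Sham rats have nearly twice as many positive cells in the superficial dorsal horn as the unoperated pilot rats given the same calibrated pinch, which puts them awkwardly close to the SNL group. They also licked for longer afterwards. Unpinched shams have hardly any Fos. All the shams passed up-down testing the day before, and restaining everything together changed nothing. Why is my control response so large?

Most likely, your shams are still hyperalgesic from the surgery. Low Fos without pinch argues against ongoing activation, while extra Fos and longer licking after pinch both indicate an amplified response to noxious input. Up-down testing measures only threshold, which can be normal while reactions to painful forces remain exaggerated.

I would consider three causes, in this order:

1. Deep tissue injury from retraction and transverse process removal can leave sensitization at two weeks, though this varies between labs and needs checking in your rats. It should fade, so use a gentler exposure and consider testing at day 28.
2. The spinal nerves may have been bruised. Stain L4 and L5 ganglia for ATF3 if you kept them. Substantial labeling would support this, and future shams should have L5 exposed without lifting it or touching L4.
3. The pilot rats may differ in age, handling, anesthesia or time to perfusion, which restaining cannot correct. Check those records first, since it costs nothing.

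The deciding experiment is to run naive, sham and SNL rats together. Before surgery and the day before pinch, grade responses from none to licking across filaments up to about 100 g. A larger gain in area under that curve, above the preoperative threshold, in shams than in naive rats indicates hyperalgesia. Perfuse them all two hours after pinch, and count laminae I and II blind at matched levels. Count L4 and L5 separately, because ligation cuts off much of the paw input through L5 and may lower SNL counts, narrowing your gap. Keep sham as the control for ligation, with naive rats showing the contribution of surgery.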